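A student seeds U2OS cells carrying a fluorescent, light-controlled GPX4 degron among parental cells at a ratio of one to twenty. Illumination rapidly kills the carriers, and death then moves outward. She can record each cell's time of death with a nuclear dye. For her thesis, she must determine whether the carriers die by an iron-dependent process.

**1. Which chelator should she choose, and why?**

She should choose membrane-permeable 2,2′-bipyridyl, because carriers probably die using internal iron. Deferoxamine has poor access to that iron. It can prevent outward spread yet fail to protect carriers, even when supplied hours in advance.

**2. How should she run and score the experiment?**

She should locate carriers while their tag is still visible, then apply 100 µM bipyridyl or 0.1% DMSO from about 30–60 minutes before illumination until imaging ends. She should compare areas under the death curves for each population separately. Parental cells dominate the total, so their survival could conceal continued carrier death.

**3. What would make her conclusion convincing?**

Bipyridyl should rescue carriers without preventing GPX4 degradation or causing toxicity in the dark. Since it binds other metals, pretreatment with 3–5 µM ferrostatin-1 should protect too. A degron-free construct should exclude killing by light alone. Support for the chelator contrast is limited and varies among laboratories, so she should test it herself with a separate 100 µM deferoxamine condition.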